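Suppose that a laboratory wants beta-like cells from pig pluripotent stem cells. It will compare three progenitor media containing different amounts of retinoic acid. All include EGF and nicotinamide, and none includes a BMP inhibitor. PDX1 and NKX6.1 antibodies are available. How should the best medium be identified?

The temptation is to score a convenient sign of the desired outcome. Such signs exaggerate success when they can appear without that outcome. Drug-treated liver flukes, for example, can lie motionless yet remain alive, so counting still worms exaggerates killing.

Here the sign is PDX1/NKX6.1 co-expression. In human cultures lacking BMP inhibition, it can conceal an intestinal program that accompanies poor endocrine yield. Pig cells may do likewise, in which case an unproductive medium could win.

To find out, co-stain CDX2 at the end of stage 4 and calculate its frequency among double-positive cells. If it is common, add a condition with 50 ng/mL Noggin throughout stages 2–4. Low CDX2 only earns a place on the shortlist, since early LDN193189 lowers it in human cells without raising yield. Choose the winner by counting C-peptide+/NKX6.1+ cells after identical endocrine induction.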